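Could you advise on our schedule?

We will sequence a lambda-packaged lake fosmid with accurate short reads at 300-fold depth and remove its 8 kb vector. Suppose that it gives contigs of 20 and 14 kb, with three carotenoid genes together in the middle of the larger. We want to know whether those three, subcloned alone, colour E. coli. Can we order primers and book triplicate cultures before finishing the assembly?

People usually worry about base errors in a draft, but your depth makes that a small concern. More interesting is that one clone may not be one fragment, since joined units are easily recorded as an individual. At overexcitable fly synapses, what looks like one transmitter packet is probably sometimes several released together.

Your circle could indeed hold two inserts and two backbones, disguised by assembly and vector removal, as 50 kb would still package. That would mislead anyone linking genes across the contigs or assigning both to one organism.

Your question does neither. All three genes lie inside one contig, away from its ends, and their sequence and order hold under either structure. You will also test them without the other contig. Order the primers and book the triplicates now, with your usual empty-vector control.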